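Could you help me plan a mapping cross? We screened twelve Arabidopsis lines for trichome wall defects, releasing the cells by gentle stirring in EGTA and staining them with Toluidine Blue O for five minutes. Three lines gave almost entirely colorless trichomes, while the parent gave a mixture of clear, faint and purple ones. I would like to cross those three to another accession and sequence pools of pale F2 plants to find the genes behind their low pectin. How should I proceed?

Restain for at least an hour before you cross anything. Most gently stirred Arabidopsis trichomes are still clear or faint after five minutes in Toluidine Blue O (TBO), even when they contain pectin. Trichomes vortexed with glass beads mostly color within that time, probably because wall damage admits the dye. That explanation is unproven, but your screen may have ranked the lines by fragility or permeability, and you would then map the wrong trait.

1. Isolate trichomes from the parent and all twelve lines by identical stirring. Wash them into phosphate-buffered saline.
2. Transfer 20 µL with a cut tip and add 20 µL of 0.02% (w/v) aqueous TBO. The resulting 0.01% is a conventional starting concentration.
3. Incubate separate aliquots in the dark for 5, 30, 60 and 120 minutes. The one-hour recommendation rests on qualitative observations, so your lines need this check.
4. Rinse briefly if the background interferes, mount in buffer, and count pinkish purple, faint and clear cells separately under bright field. Pinkish purple indicates acidic polysaccharides.
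5. Choose a time at which the positive fraction has stopped rising in every line, and use it for all scoring.
6. Include a vortexed aliquot to show that the dye works. Its rapid staining does not mean that it holds more pectin.
7. Stain another aliquot of each line with Ruthenium Red. Red walls alongside pale TBO staining mean that pectin is present and the TBO conditions need adjusting.
8. Where both Ruthenium Red and prolonged TBO staining are weak, confirm depletion chemically, for example with a uronic acid assay.

Cross the lines whose deficit is confirmed. Check the staining time in the other accession too, then select your F2 pools using the validated incubation. Lines that catch up with the parent could still have a partial deficit, but their early paleness is no reason to sequence them as pectin mutants.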